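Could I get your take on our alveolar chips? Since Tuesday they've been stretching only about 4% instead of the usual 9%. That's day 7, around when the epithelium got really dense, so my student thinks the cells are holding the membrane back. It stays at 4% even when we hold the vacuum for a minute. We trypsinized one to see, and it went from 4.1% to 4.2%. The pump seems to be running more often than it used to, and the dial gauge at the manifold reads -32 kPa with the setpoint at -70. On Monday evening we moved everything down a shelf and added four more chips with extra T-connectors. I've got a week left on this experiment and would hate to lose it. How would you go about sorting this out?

You almost certainly have a vacuum leak from Monday's replumbing, and the experiment should be recoverable. Getting 32 of 70 kPa predicts about 4% stretch, and the busier pump fits. Your trypsin test rules out the cells.

1. Clamp off the four new chips upstream of their T-connectors. If the gauge returns to about -70 kPa, reopen them one at a time to find the leak.
2. If it stays low, clamp the old branches in turn, then cap the manifold outlets. Check the supply line for a fitting pulled loose or a split from the move.
3. Cut stretched tubing ends back, reseat them and replace suspect connectors. If a chip itself leaks at a port or bond, leave it off the line.
4. If the manifold is still low, put the gauge directly on the controller. A low reading there means checking its trap seal or borrowing another pump.

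Once fixed, confirm about 9% stretch on several chips. Don't raise the setpoint to compensate, since a leak that reseals could overstretch them. If you're short of time, run just the original chips on fresh tubing.

I'd finish the week, recording the interval at 4% and analysing the four new chips separately. If your endpoint depends on uninterrupted 9% strain, extend the run if possible or confirm it in a repeat.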